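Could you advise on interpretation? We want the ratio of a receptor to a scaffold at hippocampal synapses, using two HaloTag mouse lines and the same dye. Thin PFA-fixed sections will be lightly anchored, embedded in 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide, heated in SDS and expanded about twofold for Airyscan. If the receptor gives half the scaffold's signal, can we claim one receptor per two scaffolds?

Your ratio assumes that two different carriers survive a disruptive treatment equally well. Where labels are retained only by the molecules they mark, harsh processing can turn a difference in retention into an apparent difference in abundance.

Hot SDS may strip out whichever receptor or scaffold molecules lack a link to the gel, dye included. Both would read low, and not necessarily by the same fraction. If more receptor escaped, equal amounts could masquerade as one to two. The losses haven't been quantified, so I wouldn't make the claim.

Leave out the SDS and heat, and don't substitute protease. Your gel can expand intact sections about twofold without cracking, and pure water doesn't drive them much beyond that. Keep anchoring to 1 hour at 0.033 mg/ml acryloyl-X, and follow polymerization directly with three water washes of 1 hour each.

This may not hold in your hands, as labs using another recipe see damage in water. Try one section from each line first. Confirm that landmarks move twice as far apart without cracks or distortion, and that each line keeps its summed, background-subtracted signal, before calculating the ratio.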